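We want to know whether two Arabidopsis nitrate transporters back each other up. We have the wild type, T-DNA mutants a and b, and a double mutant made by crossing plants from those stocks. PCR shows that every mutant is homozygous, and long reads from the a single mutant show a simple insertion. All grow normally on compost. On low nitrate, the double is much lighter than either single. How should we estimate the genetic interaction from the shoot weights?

Using mean log weights, the interaction is I = y(ab) − y(a) − y(b) + y(WT). Subtracting y(a) removes the effect of the a chromosome only if the single and double inherited equivalent versions of it.

Consider how they were made. Each received its insertion through a particular plant. PCR established that the insertion was present and the intact allele absent, which is equally true of a version with a large duplication next door. If the stock held both versions, each line could have fixed a different one, unnoticed on compost.

Suppose the duplication changes log weight by d on low nitrate. If only the double carries it, you measure I + d, and can infer redundancy where there is none. More replicates only make that wrong value more precise. The clean single mutant cannot tell you what the double inherited.

Reads accumulate in proportion to copy number, so k extra copies in a diploid give a relative depth of (2 + k)/2. This leads to the procedure.

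1. Trace each line's founder and sample the seed generation you weighed.
2. Obtain long reads from every line and assemble its insertion loci separately.
3. Divide windowed depth by the genome-wide median for several hundred kilobases on each side. Expect about 1 normally, 1.5 for a heterozygous duplication and 2 for a homozygous one. Depth exposes duplications too long for a read to span, and split reads give their ends and orientation.
4. If a variant appears, screen individuals from the lines and parental stock by breakpoint PCR, and test whether it cosegregates with weight on low nitrate.
5. Estimate I from structurally matched lines, and confirm it with independent alleles.

How often relatives differ in this way is unknown. Until it has been examined, describe the double as homozygous with flanking structure undetermined.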